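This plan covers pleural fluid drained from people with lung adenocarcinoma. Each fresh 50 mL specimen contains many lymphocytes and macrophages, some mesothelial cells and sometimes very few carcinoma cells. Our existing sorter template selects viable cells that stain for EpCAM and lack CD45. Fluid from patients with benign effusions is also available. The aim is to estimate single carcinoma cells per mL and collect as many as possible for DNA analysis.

We will remove the requirement that a carcinoma cell be CD45-negative. Tumor cells can acquire CD45 from leukocyte vesicles, so the existing template could reject them in this leukocyte-rich fluid. The supporting evidence comes mainly from blood, and we will have to measure the fraction in effusions ourselves.

1. Fresh cells will receive EpCAM, viability and nuclear stains, plus CD3, CD14, CD16, CD19, CD20 and CD56 in one lineage channel. CD45 will be read separately.
2. Live, nucleated singlets will be gated with wide scatter limits. Benign fluid and fluorescence-minus-one controls will set the EpCAM threshold.
3. EpCAM-positive, lineage-negative cells will be sorted into CD45-negative and CD45-positive tubes, and both will be kept.
4. EpCAM-positive, lineage-positive events will enter a third tube, since tumor cells may also display CD3, CD14 or CD16.
5. Imaging will check the second and third tubes for leukocytes and doublets. Where feasible, we will compare copy-number profiles with the patient's leukocytes.

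The concentration will be both lineage-negative counts plus verified third-tube cells, divided by fluid volume. We will list each subset with its background in an equal volume of benign fluid. Clusters and EpCAM-negative cells will go uncounted.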